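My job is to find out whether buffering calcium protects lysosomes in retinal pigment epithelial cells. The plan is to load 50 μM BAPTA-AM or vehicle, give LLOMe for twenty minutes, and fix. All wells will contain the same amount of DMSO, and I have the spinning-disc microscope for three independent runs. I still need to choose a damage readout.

Solvent injury comes to mind first, but equal DMSO takes care of that. What bothers me more is that most damage markers have to be moved into place by the very cells I'm treating. Any treatment that alters the making of a signal can pass for a change in the thing signalled, or hide one. I remember that removing certain gene-activating cofactors can raise production of an introduced protein, possibly masking its weaker binding to chromosomes.

Here the exposed step is recruitment. If chelation blocks it, I'll count fewer spots and report protection that doesn't exist.

At bacterially damaged macrophage phagosomes, galectin-8 recruitment apparently needs local calcium leakage, and BAPTA-AM wipes it out while galectin-3 still labels the damage. That isn't established for LLOMe or my cells, so it's a suspicion to test by co-staining.

I'll make galectin-3 the primary measure and tune LLOMe to a clear but unsaturated response, since this marker favours large lesions. I'll add an equimolar EGTA-AM arm, subtract uninjured values for every arm, and segment the galectins independently. Galectin-8 gets its own score. If it drops while galectin-3 holds or climbs, I'll suspect failed recruitment. If both drop, I'll confirm protection by release of preloaded dextran.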